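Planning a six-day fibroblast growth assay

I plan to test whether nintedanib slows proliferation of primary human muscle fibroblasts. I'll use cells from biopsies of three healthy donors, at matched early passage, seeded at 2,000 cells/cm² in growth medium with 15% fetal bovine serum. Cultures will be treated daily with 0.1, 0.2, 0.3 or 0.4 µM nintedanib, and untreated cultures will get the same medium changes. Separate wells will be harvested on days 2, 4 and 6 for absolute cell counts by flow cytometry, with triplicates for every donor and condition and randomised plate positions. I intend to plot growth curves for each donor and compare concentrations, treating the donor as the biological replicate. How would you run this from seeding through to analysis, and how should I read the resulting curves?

What the cytometer gives me is the number of cells recovered, which reflects division minus death and harvesting losses. Could killing pass for slower proliferation? It would take sustained cell loss, and at 0.1–0.4 µM in 15% serum I expect inhibition of PDGF and FGF receptor signalling with little toxicity. A viability dye and a count of floating cells would show whether that holds.

I also wonder whether crowding could hide an effect. With a rough doubling time of 36 to 48 hours, controls would reach 16,000–32,000 cells/cm² by day 6. They may be starting to slow, but days 2 and 4 should be clear of that. Solvent is a smaller concern, since a 10 mM DMSO stock contributes at most 0.004%, and I can simply match it in every well. If the drug did nothing, I would see overlapping curves, because the medium changes are identical and counting does not depend on metabolism or cell size.

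So I would run the plan as written. I would confirm fibroblast identity, seed six-well plates to get enough cells for the early counts, allow overnight attachment, and count extra wells at the first dose as day 0. I would replace medium and drug daily, photograph wells before harvest, check complete detachment, and count live single cells in a fixed volume with counting beads.

I would average triplicates, plot log counts for each donor, and calculate doubling rates over the exponential interval. Then I would model log counts against concentration, day and their interaction, with donor as a block, and show each donor's effect size. I expect progressively shallower curves with increasing dose, clearest on days 4 and 6, although neighbouring doses may overlap and this narrow range may not define an IC50. That pattern with preserved viability means slower proliferation, while counts below day 0 indicate cell loss as well.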